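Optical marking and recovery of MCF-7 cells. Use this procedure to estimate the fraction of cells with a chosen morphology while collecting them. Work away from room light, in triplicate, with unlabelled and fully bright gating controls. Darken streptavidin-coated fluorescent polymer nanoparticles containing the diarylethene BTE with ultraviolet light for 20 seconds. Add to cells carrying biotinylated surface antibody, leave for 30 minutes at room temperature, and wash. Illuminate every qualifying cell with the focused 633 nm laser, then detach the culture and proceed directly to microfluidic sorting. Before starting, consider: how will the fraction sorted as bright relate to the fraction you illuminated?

Let's follow a particle through the procedure. Ultraviolet light closes the BTE, which quenches the polymer. We do this before adding the particles, so the cells receive no ultraviolet, and such a brief exposure should leave plenty of working streptavidin. Next come 30 minutes at room temperature and a wash. Could the particles brighten by themselves? We would need appreciable ring opening within about an hour, but closed diarylethenes of this type are thermally stable for far longer. BTE is also hydrophobic, so buffer should leave it inside the particles.

Now we choose cells, and the light we use to see morphology can also open the switch. To create false positives, it would have to deliver a sizeable share of the marking dose. Ring opening is inefficient, and brief, dim viewing is orders of magnitude weaker than a focused laser. We can keep it that way, or view beyond about 700 nm for a long survey. The laser spot itself can be much smaller than an MCF-7 cell, so neighbours should receive little.

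Then we detach. A protease could clip the antigen or antibody and release our label. But it would have to remove most of the signal to push a marked cell into the dark gate, which is unlikely with brief, gentle treatment, and enzyme-free dissociation avoids that cleavage. Taking the fully bright control through the same detachment shows us the remaining margin. Sorting immediately leaves no time for division to dilute the mark.

So we expect the fraction sorted as bright to closely match the fraction illuminated, perhaps slightly lower through weak labelling or handling losses, making it a reasonable estimate of the morphology's frequency. We should sort single cells and set the gate against the bright control, above the dim quenched population, which will sit somewhat higher than unlabelled cells.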